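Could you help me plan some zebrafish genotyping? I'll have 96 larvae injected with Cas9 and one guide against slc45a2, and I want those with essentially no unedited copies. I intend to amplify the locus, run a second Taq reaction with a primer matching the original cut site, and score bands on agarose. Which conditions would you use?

Most people would reach for ordinary master mix, but its 1.5 mM MgCl₂ can let small indels amplify, making fully edited larvae look partly unedited. In mice, dropping to 0.8–1.0 mM suppresses most indels near the cut, so try that here beside hotter annealing, which can also be enough. Labs get differing results, which is why you need both trials. Use first-round product from a sequenced one-base mutant, alone and spiked with 1% wild type, plus pure wild type. Adopt whichever setting consistently leaves only the unspiked mutant blank, then sequence your band-negative larvae.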